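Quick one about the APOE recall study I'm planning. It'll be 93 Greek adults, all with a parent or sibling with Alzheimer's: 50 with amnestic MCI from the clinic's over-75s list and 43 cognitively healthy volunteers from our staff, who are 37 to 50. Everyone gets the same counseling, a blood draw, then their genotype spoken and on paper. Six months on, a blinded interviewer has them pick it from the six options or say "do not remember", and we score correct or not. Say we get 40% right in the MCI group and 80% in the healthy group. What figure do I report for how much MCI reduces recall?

The raw gap is 40 percentage points, but before attributing it to MCI, I'd ask whether healthy over-75s would also score 80%. There's good reason to doubt it. Your groups are at least 25 years apart, and memory for new, unfamiliar information declines with normal ageing. Staff probably also have more education and more familiarity with genetic terms. Both differences would tend to widen the gap, and could plausibly explain a large part of it.

Identical counseling and blinded scoring don't help with this. Nor can you adjust for age, because the ranges don't overlap: every older participant has MCI and every younger one is healthy. Since you're still planning, recruit cognitively healthy over-75s with the same family history and similar education, perhaps from patients' spouses or the community.

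With the current design, there is no figure you can report for how much MCI reduces recall. You could only report 40% recall in older patients with MCI versus 80% in younger healthy staff, with the contribution of MCI unknown.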